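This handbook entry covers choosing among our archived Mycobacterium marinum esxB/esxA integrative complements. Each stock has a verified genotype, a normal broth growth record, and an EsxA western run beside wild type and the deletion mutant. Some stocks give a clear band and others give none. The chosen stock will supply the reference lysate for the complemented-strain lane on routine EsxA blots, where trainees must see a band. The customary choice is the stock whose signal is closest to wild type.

1. Confirm the intended use. Selecting by band misleads for intracellular growth assays, because undetectable EsxA may still restore growth. Here the visible band is itself the requirement, so select by blot as usual.
2. Compare equal amounts of total protein at the routine exposure, because that is how trainees will use the lysate.
3. Choose the stock closest to wild type, checking that its band is absent from the mutant lane to confirm specificity.
4. Pass over stocks without bands, since they cannot serve as visible references.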